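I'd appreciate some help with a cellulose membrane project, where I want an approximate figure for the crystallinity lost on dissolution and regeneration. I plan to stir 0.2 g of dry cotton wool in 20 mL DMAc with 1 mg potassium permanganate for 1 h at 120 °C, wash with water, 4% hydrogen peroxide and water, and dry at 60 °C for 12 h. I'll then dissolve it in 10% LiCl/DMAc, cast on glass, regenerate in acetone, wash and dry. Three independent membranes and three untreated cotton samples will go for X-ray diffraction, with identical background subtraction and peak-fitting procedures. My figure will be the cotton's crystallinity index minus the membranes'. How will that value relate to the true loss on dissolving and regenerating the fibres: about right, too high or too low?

I start from what diffraction responds to, which is ordered chain packing, seen as peaks above a broad amorphous halo. Your subtraction includes everything between raw cotton and finished membrane, so I wonder whether the pretreatment removes some order first and makes the figure too high.

One milligram of permanganate is about 6 µmol, against roughly 1,200 µmol of glucose units, or one per two hundred. That can cut chains and help dissolution, but it acts mainly on accessible, disordered regions and crystal surfaces. DMAc at 120 °C without LiCl swells the fibres without appreciably entering the crystallites, and a dilute peroxide wash is mild beside ordinary cotton bleaching, which leaves cellulose I intact. If dissolution did nothing at all, I would expect essentially the original cotton pattern, with an index within roughly a few points. Dissolution, by contrast, dismantles the lattice, and acetone regeneration usually restores little order, so the loss should be some tens of points.

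Next I ask whether the two patterns can be compared fairly. Cotton is cellulose I, with its main peak near 22.7° using copper radiation, whereas the membrane should be amorphous cellulose plus poorly ordered cellulose II, with features near 12°, 20° and 22°. A simple peak-height index would mislead because cellulose II intensity overlaps the amorphous reference position. Your peak fitting accommodates this, as long as the shared procedure uses the appropriate peaks for each form. Overlap with the halo and orientation in the film leave some uncertainty, but probably much less than the drop itself.

I expect your value to be about right as an approximate measure of the crystallinity lost on dissolution and regeneration. Untreated cotton is a reasonable baseline, and I would report the difference in percentage points of fitted crystallinity index.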